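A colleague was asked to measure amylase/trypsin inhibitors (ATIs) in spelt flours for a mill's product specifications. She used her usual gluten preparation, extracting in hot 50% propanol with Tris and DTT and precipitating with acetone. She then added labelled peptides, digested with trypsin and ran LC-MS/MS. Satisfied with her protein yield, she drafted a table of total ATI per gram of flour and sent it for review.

These totals are probably low. ATIs are salt-soluble and form only a few percent of flour protein, so nearly complete bulk recovery can hide their loss. Mild ammonium bicarbonate tends to recover more, particularly of the dimeric inhibitors 0.19 and 0.53 and the amylase/subtilisin inhibitor WASI. Expect no compensating gain in CM-type ATIs from propanol. Labelled peptides correct ion suppression but cannot account for protein already lost.

She should extract 50 mg of flour twice with 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8, for 30 minutes at room temperature. After vacuum-drying the pooled supernatants, she should redissolve them in equal volumes of Tris (pH 8.5) and 1-propanol, add labelled peptides, reduce, alkylate, dry and digest overnight. Each ATI in mg/g equals nanomoles in the whole extract times mass in kDa, divided by milligrams of flour.

Rescaling the old table is unsafe because the shortfall depends on ATI composition. Findings also differ between laboratories, so she should prepare representative spelt flours both ways in replicate and compare each inhibitor.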